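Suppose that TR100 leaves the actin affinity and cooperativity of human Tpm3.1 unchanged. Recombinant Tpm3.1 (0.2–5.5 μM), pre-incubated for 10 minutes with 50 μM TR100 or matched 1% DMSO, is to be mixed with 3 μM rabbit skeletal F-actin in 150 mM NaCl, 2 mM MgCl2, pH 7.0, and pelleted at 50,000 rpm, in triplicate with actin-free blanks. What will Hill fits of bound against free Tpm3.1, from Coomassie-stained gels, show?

Let's start by counting sites. One Tpm3.1 dimer spans six actin subunits, so 3 μM actin offers about 0.5 μM of sites. Taking the concentrations as dimer, we go from less than half that capacity to an elevenfold excess. TR100 is still about ninefold above the highest Tpm3.1 concentration, so protein binding won't exhaust it. Actin is far above its critical concentration of roughly 0.1 to 0.2 μM, so nearly all of it should be filamentous and pellet.

Could depletion distort the curve? At the low end, actin can take up much of the added tropomyosin, which would matter if we plotted against total protein. We are plotting against free protein, so that is accounted for. Can we see what remains? A 20 μL sample of 0.1 μM dimer contains roughly 120 ng, which Coomassie can detect, and the band separates from actin. If half-saturation fell well below that concentration, the Hill slope would be poorly defined, but equally so in both arms. At the high end, the blanks correct for tropomyosin that pellets by itself.

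Then we might wonder about using skeletal actin with a non-muscle tropomyosin. The actin isoforms are over 90% identical and present a highly conserved surface to tropomyosin. Absolute affinity could shift modestly, but both arms use the same actin. To change the comparison, the substitution would have to create a drug effect that is otherwise absent, and we have no reason to expect that.

So we should see two essentially superimposed, sigmoidal curves, levelling off near one dimer per six actins. Half-saturation will probably lie roughly between a few tenths of a micromolar and the low micromolar range, with Hill coefficients above one. The apparent affinity, Hill coefficient and plateau should agree within error between TR100 and DMSO, with the Hill coefficient the least precise.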